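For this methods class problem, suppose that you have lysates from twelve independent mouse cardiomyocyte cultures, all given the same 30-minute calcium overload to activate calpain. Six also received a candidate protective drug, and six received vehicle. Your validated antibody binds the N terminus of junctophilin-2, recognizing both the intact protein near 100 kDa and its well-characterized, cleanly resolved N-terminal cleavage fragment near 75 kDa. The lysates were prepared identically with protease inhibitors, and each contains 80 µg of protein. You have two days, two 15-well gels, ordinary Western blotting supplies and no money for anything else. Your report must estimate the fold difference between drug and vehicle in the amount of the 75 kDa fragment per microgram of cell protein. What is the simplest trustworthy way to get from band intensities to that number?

What am I trying to measure? It is fragment per microgram of protein, so my starting plan is to load equal protein and compare the 75 kDa bands.

Should I divide by intact junctophilin-2? No, because cleavage depletes it, so the denominator would respond to the drug. Would intact plus fragment do? That estimates the fraction cleaved, a different quantity, and further degradation could shrink the sum. A housekeeping protein could also be a calpain substrate. Total protein, checked with Ponceau, matches the question.

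Could I be measuring the wrong band, or cleavage after lysis? The validated antibody, clean resolution and identical preparation with inhibitors largely settle both. Could the fragment transfer or bind antibody differently from the intact protein? It could, but I am comparing the same fragment across lanes, so that cancels.

Does twice the fragment then give twice the signal? Nothing stated guarantees it. Membrane binding, antibody binding and detection can each flatten the response, even without saturated pixels. Antibody specificity doesn't establish proportionality, and normalizing won't restore it. Since I must report a fold difference, this risk matters.

Can I check it for free? Twelve samples and a ladder leave only two lanes, too few for a good curve, but I have a second gel and spare lysate. Pooling 15 µg from each vehicle sample gives 6 × 15 = 90 µg, enough for a dilution series using 40 + 20 + 10 + 5 + 2.5 + 1.25 = 78.75 µg. Each still retains 80 − 15 = 65 µg.

So I would run that series on day one and choose a load near the top of the range where background-subtracted fragment signal is proportional to input, leaving some headroom. On day two, I would run all twelve at that load on one gel, alternating drug and vehicle, with the same transfer and detection conditions. I would divide each fragment signal by its lane's Ponceau signal and report the drug mean over the vehicle mean, with a confidence interval based on six cultures per group.

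I expect a ratio below one if the drug limits cleavage, and I am fairly confident in the estimate provided both groups fall within the proportional range. If the drug bands fall below it, I would report a bound.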